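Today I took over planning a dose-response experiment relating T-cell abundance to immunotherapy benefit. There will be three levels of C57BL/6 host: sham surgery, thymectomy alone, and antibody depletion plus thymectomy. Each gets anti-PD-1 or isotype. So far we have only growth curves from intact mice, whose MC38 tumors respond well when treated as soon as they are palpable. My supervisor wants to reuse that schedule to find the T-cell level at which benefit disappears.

The tumors are only just palpable at dosing. Even severely depleted mice can respond then, so our dose-response curve could be flat however well I match volumes.

I'll prepare the hosts first. The severe group gets 200 µg anti-Thy1.2 intraperitoneally a week before thymectomy. After six weeks' recovery, I'll check blood for under 20% of normal T cells, against roughly 40% after thymectomy alone.

The crucial step is piloting anti-PD-1 alone across hosts and sizes, including 100–200 mm³. Some laboratories see responses there and others don't, so I must find out locally. If the hosts separate, that design will do.

Otherwise I'll add chemoradiotherapy, which probably releases antigen and makes expansion in draining nodes the bottleneck. I'll inject 100,000 MC38 cells subcutaneously into the thigh and randomize within hosts at 100–150 mm³, using length × width²/2. That day, day 0, everyone receives 12 Gy locally with the body shielded, plus 4 mg/kg intraperitoneal cisplatin. Anti-PD-1 or isotype, 10 mg/kg intraperitoneally, goes in on days 2, 5 and 8. I'll measure three times weekly until our approved humane endpoint, then test host × treatment × time on log volume with a mixed model.

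This regimen has slender support and needs a pilot too. Shams should show temporary slowing from chemoradiotherapy and clear added benefit from antibody, or the comparison tells me nothing. I expect the severe group to lose that benefit. The mild group may keep it, so I would try the more demanding B16F10 at 70–90 mm³ after chemoradiotherapy before dismissing mild depletion.

In separate mice on days 6, 9 and 12, I'll count PD-1-positive and PD-1-negative tumor CD8 cells separately, since bystanders can preserve totals. Draining nodes need absolute counts of CD44-positive, PD-1-positive CD8 cells, since percentages can conceal a fall.

I'll report every setting. Any threshold will belong to that tumor and regimen, and won't fully represent immune aging.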